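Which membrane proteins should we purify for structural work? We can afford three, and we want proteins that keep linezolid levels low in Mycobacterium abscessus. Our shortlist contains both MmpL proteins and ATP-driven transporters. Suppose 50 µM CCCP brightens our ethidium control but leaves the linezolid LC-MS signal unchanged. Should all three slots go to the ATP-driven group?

Most people would start by crossing off the proton-driven MmpL family, but that could discard your best target. Depleting the MmpL protein MAB_2303 raises linezolid even though this CCCP dose can fail to do so. Your reading would mean only "no detectable CCCP effect".

Deplete candidates from both groups by inducible CRISPR interference, and compare their linezolid content with uninduced and non-targeting controls. Then restore a guide-resistant operon and measure again. Reversal supports a role in limiting accumulation, though it does not prove pumping. Allocate the three slots using those measurements.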